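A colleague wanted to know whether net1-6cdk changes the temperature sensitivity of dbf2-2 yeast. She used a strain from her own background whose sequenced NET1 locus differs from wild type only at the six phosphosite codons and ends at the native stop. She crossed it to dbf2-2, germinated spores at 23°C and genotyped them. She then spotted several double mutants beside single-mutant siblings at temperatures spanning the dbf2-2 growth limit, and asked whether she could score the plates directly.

Her allele ends at the native stop codon, so the protein is untagged. Rebuilding before a cross matters when an allele also carries a tag, which can reverse an interaction: net1-6cdk-TEV-9Myc reportedly worsens mitotic exit network mutants that the untagged allele suppresses. Her strain already contains only the intended substitutions, so there is nothing to remove. She should score the plates as planned. Consistently better growth than the dbf2-2 siblings indicates suppression, and consistently poorer growth indicates enhancement, provided that net1-6cdk alone grows normally.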